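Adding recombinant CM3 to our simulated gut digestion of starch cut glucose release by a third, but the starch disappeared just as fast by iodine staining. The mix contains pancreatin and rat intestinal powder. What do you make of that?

My best bet is that CM3 is inhibiting the rat powder's α-glucosidases. Iodine mainly tracks amylase cutting long chains, whereas glucose comes from the later brush-border step. Recombinant CM3 can lack amylase inhibition yet inhibit α-glucosidase, at least when made in human cells. That may not hold for your preparation or the rat enzymes, and Tris or imidazole in the buffer could give the same pattern.

Run rat powder on maltose with CM3, its spin-filter flow-through or plain assay buffer, using acarbose as a positive control. If the flow-through inhibits, desalt the protein. Also spike glucose standards with CM3, since reducing agents suppress peroxidase-based readings.

If desalted CM3 still inhibits maltose digestion, confirm it with a dose response and a mock purification. If maltose digestion and the standards are unaffected, iodine may be missing partial amylase inhibition, so retest with tenfold less pancreatin alone, measuring early reducing sugars.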